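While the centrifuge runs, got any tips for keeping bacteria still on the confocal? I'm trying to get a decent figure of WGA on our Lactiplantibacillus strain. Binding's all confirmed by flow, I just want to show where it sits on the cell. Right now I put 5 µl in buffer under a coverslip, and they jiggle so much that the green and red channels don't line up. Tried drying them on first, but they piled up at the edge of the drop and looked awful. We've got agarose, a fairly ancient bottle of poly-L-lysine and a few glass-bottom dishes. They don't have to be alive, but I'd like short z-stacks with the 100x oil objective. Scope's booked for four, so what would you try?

I'd use an agarose pad. It holds the cells flat against the coverslip without drying them, and takes about 20 minutes to make.

Melt 1.5% agarose in your staining buffer, leaving out any BSA or detergent. Put about 100 µl on a slide between two spacers, each two layers of lab tape, and lay another slide on top. After five to ten minutes, slide that off and cut a square about 1 cm across. Add 1–2 µl of stained, washed cells at an OD600 of around 1, wait until the visible liquid has just disappeared, then lower a No. 1.5 coverslip without sliding it. Seal with wax or VALAP if you have it. Your dishes work well too: put the cells on the glass and a slab of agarose on top. If they still jiggle, the pad is too wet, so give the next one a few more minutes in the air.

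As a backup, coat a dish now with 0.01% poly-L-lysine for 20 minutes, rinse with water and let it dry. Let the cells settle for 15–20 minutes in protein-free buffer, then gently rinse off the floaters. The old bottle may be fine if it's clear. Fixing alone won't help, because the jiggling is Brownian motion.

On the scope, switch channels line by line rather than frame by frame, so green and red are captured milliseconds apart. Crop tightly and start with a 1 Airy unit pinhole, 60–80 nm pixels and 0.2–0.3 µm steps over about 3 µm. Give the slide five to ten minutes on the stage to settle, and image near the middle of the pad, focusing on a neighbouring field to spare your best cells from bleaching.

If every stationary cell still shows the same colour offset, that's optical, and the facility's multicolour beads will let you measure and correct it before you interpret where the WGA sits.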